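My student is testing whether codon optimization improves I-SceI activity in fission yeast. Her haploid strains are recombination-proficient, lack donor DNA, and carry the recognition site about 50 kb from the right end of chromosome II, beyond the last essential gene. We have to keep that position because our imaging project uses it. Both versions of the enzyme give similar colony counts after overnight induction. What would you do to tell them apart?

Score loss of a marker placed between the site and the telomere. Survival misses cutting here because the tip is expendable, and degradation inward reaches a repeat that recombines to supply a new end.

Induce without selecting for the marker, recover colonies on noninducing medium, and replica-plate. Compare the fraction losing the marker, minus the uninduced fraction. Confirm loss by PCR, since subtelomeric markers can be silenced. Shorten induction if both versions saturate. This ranking still needs validation, so check it against early qPCR across the site, normalized to an uncut locus.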